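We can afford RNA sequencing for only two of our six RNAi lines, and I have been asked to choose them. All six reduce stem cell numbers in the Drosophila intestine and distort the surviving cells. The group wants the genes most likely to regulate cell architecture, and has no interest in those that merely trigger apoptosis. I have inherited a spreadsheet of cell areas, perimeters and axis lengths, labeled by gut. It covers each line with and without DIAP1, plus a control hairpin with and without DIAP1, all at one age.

The natural first move is to rank the lines by how far their DIAP1 versions remain from the plain control hairpin. That could waste the budget. DIAP1 can increase stem cell area with no knockdown present, and outlines get more convoluted as cells get larger. A fully rescued line could still score well, while a truly deformed line with few large cells could look cured. My reference has to be the control hairpin with DIAP1, and my shape ranking has to be made at equal size.

For each line, I will do the following.

1. I'll confirm from stem cell counts that DIAP1 gave protection, and set aside lines where I can't show that it worked.
2. I'll compute form factor as 4π × area/perimeter² and aspect ratio as long axis over short axis, so that I don't confuse elongation with convolution.
3. I'll compare its areas under DIAP1 with the reference distribution. It earns credit for size only by exceeding the reference. Matching an enlarged reference is uninformative.
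4. I'll inspect form factor versus area in every genotype, with Spearman correlations. Support for these size effects is limited, so our data should decide whether matching is needed.
5. Where areas differ and shape tracks them, I'll take an overlapping size interval, verify that the groups are balanced within it, and tabulate the cells retained.
6. I'll apply Mann–Whitney tests to per-gut medians in that interval, comparing the protected line with the reference for persistence and with its unprotected version for rescue.
7. I'll redo the ranking with other intervals, and keep an unadjusted column because enlargement could be a real function of the gene.

The best candidates will stay about as distorted with DIAP1 as without it, and clearly more distorted than the reference, across intervals. I'll note that nonapoptotic death could still explain them. If only one line qualifies, I'll recommend only one.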